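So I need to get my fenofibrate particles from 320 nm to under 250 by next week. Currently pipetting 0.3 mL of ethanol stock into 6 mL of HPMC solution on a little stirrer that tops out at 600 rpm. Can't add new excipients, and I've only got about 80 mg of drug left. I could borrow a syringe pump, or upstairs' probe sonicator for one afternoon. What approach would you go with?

I'd borrow the syringe pump, since fast, repeatable mixing favours smaller particles. Budget about 40 mg for screening and save the rest for repeats.

1. Chill the HPMC solution on ice and stir at 600 rpm. Inject at about 5 mL/min through a 27G needle submerged beside the bar, as slow dripping could be worse than pipetting. If it clogs, try dripping quickly from about 3 cm up. Falling drops can mix faster than surface addition, though viscous HPMC may blunt this, so check the size.
2. If you're still above 250 nm, halve the stock concentration, which also saves drug.
3. Measure immediately and after 30 minutes. If the particles start small and grow, try doubling the HPMC, if that's allowed.

Book the sonicator as a fallback for a few days later. Sonicate during injection and for two minutes afterwards, pulsed at 20 to 30% amplitude on ice, because warming encourages fenofibrate crystals to grow.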